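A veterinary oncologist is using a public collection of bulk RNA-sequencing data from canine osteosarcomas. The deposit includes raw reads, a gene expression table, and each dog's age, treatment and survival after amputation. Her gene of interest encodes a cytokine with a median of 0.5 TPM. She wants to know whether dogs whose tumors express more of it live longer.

An expression value comes from reads that software has assigned to an annotated gene. As a rough model, write it as x = b + e, where b is the signal any pipeline would recover and e depends on annotation and assignment rules.

If two pipelines have independent errors of equal variance, their correlation is var(b)/[var(b) + var(e)]. At 0.5 TPM, a handful of disputed reads could make those variances comparable, pulling the correlation toward one half. The dogs change rank, which no logarithm can undo, and the survival conclusion may change too.

One table cannot reveal this, so she needs two. She should declare the deposited table primary before examining survival, then requantify the reads with another pipeline. For dogs in both, she calculates Spearman and Pearson correlations and the share on the same side of the median. Because scales differ, she converts each set of log values to z = (x − mean)/SD, fits identical Cox models, and reports both hazard ratios with intervals.

If conclusions differ, the primary estimate stands, labeled processing-sensitive. Evidence for this problem is narrow and comes from human tumors, so her own comparison must show whether it applies.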